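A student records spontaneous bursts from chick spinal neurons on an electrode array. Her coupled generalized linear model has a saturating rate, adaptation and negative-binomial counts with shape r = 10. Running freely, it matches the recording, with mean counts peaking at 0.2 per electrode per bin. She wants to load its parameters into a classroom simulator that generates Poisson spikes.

1. When does such a transfer prolong bursts?

It can when the mean count λ approaches or exceeds r during bursts. Extra runs of zeros then seem to end self-sustaining activity, and Poisson sampling removes that help.

2. Does that apply here?

No. The negative-binomial variance is 1 + λ/r times the Poisson variance, at most 1 + 0.2/10 = 1.02. Both samplers leave about 82% of bins empty at the peak.

3. What should she do?

She should load the parameters unchanged, sample Poisson counts and make the routine check of burst durations and intervals.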